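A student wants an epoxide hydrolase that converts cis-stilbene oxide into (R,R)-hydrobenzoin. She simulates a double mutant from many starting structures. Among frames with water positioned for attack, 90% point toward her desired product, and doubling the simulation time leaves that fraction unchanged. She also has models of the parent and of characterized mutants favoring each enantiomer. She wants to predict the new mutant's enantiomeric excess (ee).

**1. Should she predict 80% ee?**

No, even the sign is unsettled. Both reacting carbons carry phenyl rings, so counting may do no better than a coin toss. Simulated water stops around 2.8 Å from carbon, whereas transition states reach about 2.4 Å. Late clashes and stabilization by an aligned ring therefore go unseen, however long she samples.

**2. What should she calculate instead?**

She should compare both transition states in a 300–350 atom cluster containing substrate, water, catalytic residues and pocket lining. After assigning mechanistic protonation, capping cut bonds with hydrogens and fixing selected boundary atoms, she optimizes the reactant and transition states with B3LYP-D3(BJ)/6-31G(d,p). She adds that level's zero-point and SMD corrections (dielectric constant 4) to 6-311+G(2d,2p) energies. Then ee ≈ tanh(ΔΔE/2RT), where ΔΔE is the energy of the (S,S)-forming transition state minus that of the (R,R)-forming one.

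**3. How far can she trust the answer?**

The method has had little validation, so she should first reproduce her characterized enzymes' opposing preferences. Gaps can be off by several kJ/mol, making the direction more dependable than the exact ee.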